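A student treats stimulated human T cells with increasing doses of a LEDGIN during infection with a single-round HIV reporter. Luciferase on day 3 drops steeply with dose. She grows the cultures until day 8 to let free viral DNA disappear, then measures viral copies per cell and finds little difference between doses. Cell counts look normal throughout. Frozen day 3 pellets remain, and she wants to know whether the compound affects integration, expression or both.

**1. Do the flat DNA counts show that integration was unaffected?**

No. Late counts reflect both integration and subsequent growth. Cells expressing viral genes appear to be outgrown, so vehicle cultures lose proviruses per cell while silenced cultures keep theirs. This can erase real inhibition. Normal cell counts do not exclude it, and an integration-specific assay on day 8 cannot undo it.

**2. What should she measure?**

She should run nested Alu-LTR qPCR on the day 3 pellets, normalize to a single-copy gene, and fit treated/vehicle ratios against dose. That is her integration curve. Dividing protein-normalized day 3 luciferase, relative to vehicle, by each ratio estimates expression per provirus.

**3. How can she check whether the late harvest misled her?**

She should run the same assay on the day 8 DNA and calculate retention, R, as late copies divided by early copies. R(dose)/R(vehicle) is the factor by which waiting inflated residual integration. A rise with dose supports selection. The check matters because outgrowth is inferred from few donors and has not been shown directly.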